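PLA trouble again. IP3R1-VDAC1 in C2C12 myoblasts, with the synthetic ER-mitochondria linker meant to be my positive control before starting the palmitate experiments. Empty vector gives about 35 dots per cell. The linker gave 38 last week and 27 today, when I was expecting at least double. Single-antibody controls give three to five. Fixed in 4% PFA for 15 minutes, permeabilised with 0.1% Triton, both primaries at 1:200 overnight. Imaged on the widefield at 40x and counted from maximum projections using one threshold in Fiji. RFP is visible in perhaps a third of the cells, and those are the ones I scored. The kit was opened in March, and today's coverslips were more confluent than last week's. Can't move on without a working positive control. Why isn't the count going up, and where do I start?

The linker may be working, since it pulls membranes together without necessarily recruiting IP3R1 or VDAC1. A short one can even exclude the bulky IP3R. Your low backgrounds suggest the kit is fine, and 38 versus 27 could reflect confluence.

1. Start with your existing images. Compare RFP-positive cells with untransfected neighbours, measuring total PLA intensity per cell area, because crowded dots merge in widefield projections. If intensity rises, recount using confocal stacks.
2. Check the linker's localisation and span. If it's around 5 nm, try one nearer 15 to 20 nm. Check the replacement against a mitochondrial marker too, since a new spacer may alter targeting or cluster mitochondria.
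3. Validate the PLA with IP3R1 or VDAC1 knockdown at matched confluence. A clear drop is enough to start palmitate, ideally with VAPB-PTPIP51 PLA or SPLICS as a second readout.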